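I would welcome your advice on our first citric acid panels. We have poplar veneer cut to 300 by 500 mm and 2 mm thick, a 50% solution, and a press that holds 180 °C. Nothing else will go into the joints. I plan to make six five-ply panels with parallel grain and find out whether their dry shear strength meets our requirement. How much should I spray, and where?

People normally spray both mating surfaces, but with this binder two equally treated poplar faces delaminate severely. Treated against untreated bonds well. Only a brief observation supports the failure, and nobody knows whether placement or doubled acid is to blame, so don't count on splitting the dose. Check your first panel for delamination and dry shear before pressing the rest. For each panel, spray about 20 g of solution (134 g/m²) on one face of each of four sheets, dry them, and stack them treated side up under an untreated fifth.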